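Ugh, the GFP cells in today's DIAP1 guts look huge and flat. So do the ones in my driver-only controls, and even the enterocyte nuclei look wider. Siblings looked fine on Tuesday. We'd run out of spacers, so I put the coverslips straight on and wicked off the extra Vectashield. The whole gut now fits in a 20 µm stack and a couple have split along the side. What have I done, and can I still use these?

You've almost certainly squashed them. Without spacers, wicking pulled the coverslip down, which explains the splits, thin stacks and equally flattened controls.

Don't use these for size, shape or cells per area. Intact stretches are fine for checking GFP and probably the fraction of cells that are positive. Remounting rarely restores them, so dissect more siblings if you have any.

Next time, make spacers from two strips of double-sided tape, or bridge with No. 1 coverslips fixed with nail polish, aiming for a gap of about 100 to 150 µm. Add enough Vectashield to fill it, lower the coverslip gently and seal without wicking. Match Tuesday's spacer thickness if you want to compare batches, and check one control gut before mounting the rest.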